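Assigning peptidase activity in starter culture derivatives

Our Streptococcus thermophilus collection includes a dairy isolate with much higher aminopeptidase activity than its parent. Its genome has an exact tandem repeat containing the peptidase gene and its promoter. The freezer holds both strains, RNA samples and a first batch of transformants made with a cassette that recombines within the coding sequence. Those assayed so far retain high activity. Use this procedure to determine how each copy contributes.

A quick report that either copy is sufficient could dismiss the very copy responsible. Knockouts of identical repeats can be recovered so unevenly that a whole batch represents just one mutant type.

1. Read the sequence upstream of each copy. The second follows a new junction, where an active gene facing the same way, with no terminator, could drive extra transcription.

2. Quantify transcript against the parent. An increase far beyond twofold warns that the copies may behave differently.

3. Collect about twelve clones from separate transformations, because siblings do not count as independent events.

4. Identify the disrupted copy in every clone before interpreting activity. Everything else depends on this. Use a primer past the insertion site with a partner outside the repeat for the first copy, or across the junction for the second. Look for a cassette-sized increase and verify that the duplication survives. Internal primers alone cannot distinguish the copies.

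5. Tally the two types. If you have both, compare them directly. If one is missing from n clones, its share could still be as high as 1 − 0.05^(1/n) at 95% confidence, or 22% for twelve.

6. Redesign when recovery is one-sided. Finding a type with share q takes ln(0.05)/ln(1 − q) clones for 95% confidence, or 59 at 5%, and no screen succeeds if q is zero. A position-specific homology arm is sensible but unvalidated, so repeat step 4 afterward.

7. Assess the missing copy with promoterless, native-promoter and junction-plus-promoter reporters, which reveal whether its position changes expression. Record growth, since a costly reporter can skew signal ratios.

8. Limit conclusions to what was disrupted. Retained activity shows that this copy is dispensable within assay precision, while expression evidence can only implicate the other. Evidence on how often and why recovery is skewed is thin, so rely on your own tally and do not infer lethality from absence.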